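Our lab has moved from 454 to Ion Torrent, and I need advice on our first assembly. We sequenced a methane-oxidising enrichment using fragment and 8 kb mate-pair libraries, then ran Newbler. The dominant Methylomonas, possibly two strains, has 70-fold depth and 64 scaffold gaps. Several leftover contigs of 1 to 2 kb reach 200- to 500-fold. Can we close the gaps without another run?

Gaps like these arise when an assembler collapses several copies of a repeat into one contig, whichever instrument supplied the reads. That contig can overlap its neighbours and end in sequence from just one locus. Concatenating therefore duplicates bases, while insisting on end-to-end matches rejects true bridges at the other loci.

1. Query all contigs, on both strands, with the gap-facing 1,000 bases of each flank. Start with BLASTN identity above 95% and E below 1e-10 over the aligned segment. These are working values, so examine the overlaps your assembly actually leaves.

2. Accept correctly oriented hits reaching into the gap despite unaligned repeat tips. Dividing contig depth by 70 approximates copy number. No tip-length cutoff is established, so check whether each tip matches another gap's flank.

3. Search onward from each added contig until the sides meet, allowing repeats to be reused.

4. Align the path and trim the disagreeing repeat tips, keeping the unique flanks. This is essential, because those tips would import sequence from elsewhere. Then call the consensus, counting overlaps once.

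5. Where the flanks join with or without the element, test the insertion first. Target-site duplications can create false direct joins that mapping misses.

6. Check added lengths against mate-pair estimates. If a fill is one repeat short, join two copies with 50 Ns and seek correctly spaced spanning pairs, which show that a tandem exists somewhere. If it is too long, seek clipped reads supporting an empty site in one strain.

7. Retain similar alternative contigs with partial depth as strain variants. Assigning them to strains needs more data.

8. Remap the pairs, revisit joins below about fivefold depth, and polish repeat interiors using long-insert pairs anchored in unique sequence.

Unsequenced regions cannot be filled this way, and ribosomal operons and long arrays of short repeats will probably need PCR.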